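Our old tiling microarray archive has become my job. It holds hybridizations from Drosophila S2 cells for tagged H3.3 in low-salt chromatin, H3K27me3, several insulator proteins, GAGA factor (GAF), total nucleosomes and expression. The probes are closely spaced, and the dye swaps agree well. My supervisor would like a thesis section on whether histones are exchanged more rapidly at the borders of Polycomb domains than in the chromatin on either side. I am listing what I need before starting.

The main thing missing is a direct turnover measurement. Whether read by probes or sequencing, H3.3 tells me how much of a variant is present. At dCTCF-bound borders, low-salt H3.3 peaks where labeling of new histones falls below the surroundings, whereas at GAF sites they climb together. I could get the sign wrong despite perfect dye swaps. So I first need S2 CATCH-IT data, either public or our own.

Next I need accurate borders, since the H3.3 peak sits only about 200–600 bp into the euchromatin. I will average linear H3K27me3-to-input ratios in 200 bp bins. With L and R as the means on either side, floored above zero, my score is T = (L − R)/√min(L, R). I will screen with 4 kb flanks against a cutoff from randomly resampled bins, then place each border where |T(4 kb) × T(600 bp)| is greatest. The score is meant for read counts, so I should inspect the array calls for sharp steps.

I will flip the borders so that euchromatin is always on the right, and confirm that expression and active marks are higher there. Then I will sort them by the proteins within 1 kb, because one grand average would bury opposing classes. Each protein's sites away from borders get their own panel.

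Every panel needs H3.3, CATCH-IT and nucleosome density. My answer comes from whether labeling under the H3.3 peak is above or below its flanks, with GAF as the positive control. These spots are nucleosome-poor, so I must see whether a dip remains once occupancy is accounted for.

If I cannot get labeling data, I will report only enrichment, adding that existing labeling points to locally slower turnover at dCTCF borders. That rests on averages from one cell line with no established effect size, so I will claim nothing about individual borders or their cause.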